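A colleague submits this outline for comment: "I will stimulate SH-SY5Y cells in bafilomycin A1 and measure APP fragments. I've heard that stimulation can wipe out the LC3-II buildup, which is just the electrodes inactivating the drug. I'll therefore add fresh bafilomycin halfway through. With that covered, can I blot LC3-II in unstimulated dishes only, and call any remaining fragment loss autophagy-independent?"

Keep the LC3-II measurement in stimulated dishes. Drug inactivation is only one possibility. Stimulation probably weakens the block, or it may reduce autophagosome formation, so topping up may achieve nothing.

Test your top-up schedule against vehicle, under both stimulation and identically handled sham, with drug always present and lysis as the current stops. Remaining fragment loss weighs against autophagy only if bafilomycin gives a clear LC3-II rise that is no smaller with stimulation. If it shrinks, withhold the claim until you have a block that passes.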